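A mouse's auditory cortex can lapse into irreversible bursting when light is used to silence its inhibitory neurons too strongly. Later recordings may then hide what those neurons normally contribute. Physiologists therefore start dim and stop at the first clear rise in firing. In general, a silencing tool pushed too far can wreck the system it was meant to probe.

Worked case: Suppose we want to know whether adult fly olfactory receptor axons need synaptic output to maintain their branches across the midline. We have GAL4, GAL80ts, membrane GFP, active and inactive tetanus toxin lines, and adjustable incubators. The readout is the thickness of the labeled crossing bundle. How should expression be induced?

Again the silencer acts on what is measured, so any excess risks recording harm as function. Temperature sets the dose, as brightness did. The likely error is reversed, though: injured axons would probably thin the bundle, suggesting a requirement that may not exist.

Tetanus toxin is known to damage these axons, most readily in young adults and at high expression. Choose the gentlest induction that works. Rear at 17°C, wait about eight days after eclosion, and shift both toxin lines to 27.5°C for roughly four days. Verify the block through projection neuron odor responses, and inspect coded samples for beading. If it appears, go older, cooler or shorter.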